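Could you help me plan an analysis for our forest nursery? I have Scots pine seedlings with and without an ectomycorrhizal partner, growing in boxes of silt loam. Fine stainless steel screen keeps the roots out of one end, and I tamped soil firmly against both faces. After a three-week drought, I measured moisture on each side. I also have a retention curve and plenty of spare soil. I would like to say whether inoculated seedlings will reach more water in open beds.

Test the screen before you subtract one treatment from the other. However firmly tamped, loam can lose hydraulic contact with mesh as it dries. Hyphae may then simply recover water that would have flowed to roots unaided in an open bed. The evidence is thin and may not carry over to your materials, so check them directly.

Pack replicate fungus-free cores, 5 cm tall, at your boxes' bulk density, with screen across the middle of half of them. Saturate them, insert tensiometers 1.25 cm above and below the middle, and let the tops evaporate. Log potentials and weigh twice daily. A larger potential difference with screen at similar water loss indicates a barrier.

Next, convert each box's root-side moisture to potential. Taking that as the upper reading, look up the lower readings with and without screen, and convert them back to moisture. Flag anything beyond sensor range.

Allowing for replicate scatter, distance and drying rate, uninoculated boxes should fit the screen prediction. If inoculated boxes fit the screenless prediction, restored flow is explanation enough. Only further drying suggests extra access in your beds.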